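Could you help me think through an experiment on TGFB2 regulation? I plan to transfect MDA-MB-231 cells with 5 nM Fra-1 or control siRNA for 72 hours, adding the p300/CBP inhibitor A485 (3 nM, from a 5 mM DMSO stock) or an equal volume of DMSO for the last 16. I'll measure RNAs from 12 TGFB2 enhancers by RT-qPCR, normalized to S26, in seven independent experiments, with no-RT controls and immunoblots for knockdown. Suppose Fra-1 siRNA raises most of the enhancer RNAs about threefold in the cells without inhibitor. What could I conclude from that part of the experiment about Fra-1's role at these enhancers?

The first thing I'd check is whether the vehicle could distort the comparison, since your cells without inhibitor still receive DMSO. Going from 5 mM to 3 nM is a roughly 1.7-million-fold dilution, leaving about 0.00006% DMSO if you dilute in medium. Even intermediate dilutions in DMSO would typically leave only 0.1%, whereas substantial transcriptional effects are mainly a concern around 0.5 to 1%. Both siRNA groups also get the same amount, so the solvent would have to act very differently in depleted cells to create a threefold difference. That is implausible here.

Timing matters more for the interpretation. Enhancer RNAs generally turn over within minutes to tens of minutes, while Fra-1 will probably have been low for a day or two. You are therefore measuring a new steady state, with ample time for other AP-1 proteins or increased TGF-β signalling to contribute. This leaves the direction of the effect intact but its route open. An siRNA off-target effect is less likely at 5 nM, and a second sequence would address it.

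With confirmed knockdown and clean no-RT controls, you could conclude that Fra-1 normally restrains RNA output from most of these enhancers, most likely by limiting their transcription. This comparison alone would not show that it acts directly or through p300/CBP. For the other half of the experiment, check the A485 dose, since cellular inhibition usually takes hundreds of nanomolar to a few micromolar, but that does not affect this conclusion.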